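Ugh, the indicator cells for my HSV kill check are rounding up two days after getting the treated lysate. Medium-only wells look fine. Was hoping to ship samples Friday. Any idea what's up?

Lysis buffer toxicity is my first guess, but two days also fits surviving HSV, and medium-only wells can't separate them. Hold the shipment until you know.

1. Look at the pattern today. Toxicity usually rounds cells evenly across the well, often within a day. HSV tends to give expanding clusters of swollen, refractile cells, sometimes with syncytia. If they were healthy at 24 hours, be more suspicious of virus.
2. Put identically treated uninfected lysate and buffer alone on fresh cells, beside your sample, at the original dilution and a further 1:10 and 1:100. Matching damage points to toxicity.
3. Passage medium from the rounded wells onto fresh cells at 1:10. Toxicity should fade, while HSV should return in two or three days. Staining the original wells for an HSV antigen such as ICP4 could give you a lead today.

If it's toxicity, use a detergent removal column or buffer exchange, then repeat with a low-dose virus spike to show you could still detect survivors. If it's virus, use more buffer per cell, mix thoroughly, add heat if the samples tolerate it, and revalidate.

I'd warn the recipient that Friday will probably slip, since toxic wells can't count as a pass. If the date is fixed, ask your biosafety officer about shipping them as infectious material.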